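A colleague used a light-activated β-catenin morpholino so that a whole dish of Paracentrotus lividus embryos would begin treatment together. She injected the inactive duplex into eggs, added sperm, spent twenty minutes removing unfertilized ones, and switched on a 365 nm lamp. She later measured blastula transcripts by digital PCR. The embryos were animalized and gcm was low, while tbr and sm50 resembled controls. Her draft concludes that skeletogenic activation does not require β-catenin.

Move the illumination ahead of fertilization and repeat the measurement. Although the duplex was in the egg, inhibition began only when the lamp came on. By then, the zygotes had enjoyed about twenty minutes of β-catenin translation, enough in this species to activate skeletogenic genes at close to their usual levels. Releasing the morpholino leaves that protein in place, and more precise transcript counting cannot expose a requirement already met. Low gcm and animalization occur with either schedule.

She should split one injected batch between release before sperm addition and release at twenty minutes, sampling around 10 and 15 hours. Unlit injected embryos and lit uninjected embryos will control for leakage and irradiation. Early release must also silence a reporter bearing the target site and reproduce the effect of ordinary morpholino in eggs.

I expect early release to eliminate tbr and sm50 expression. If so, the draft should say that they depend on β-catenin and that twenty minutes of production suffices. It should leave open how long the protein acts, which this design does not measure.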